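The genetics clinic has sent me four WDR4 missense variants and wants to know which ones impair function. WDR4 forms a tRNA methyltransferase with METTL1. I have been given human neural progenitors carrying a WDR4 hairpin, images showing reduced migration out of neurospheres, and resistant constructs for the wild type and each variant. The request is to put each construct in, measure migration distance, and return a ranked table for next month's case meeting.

My table will mean nothing unless wild-type WDR4 rescues, and it might not do so alone. It works bound to METTL1, and I cannot assume these cells have enough spare METTL1 just because the hairpin targets something else. If they do not, every construct could look dead, and I might blame the variants or dismiss the hairpin as off-target. The main thing missing from my kit is a METTL1 construct.

I know of only narrow evidence for this problem, from another enzyme in mouse cortex, so I will check it here. First I will express WDR4 with and without METTL1 and compare soluble with total protein.

Next comes the deciding experiment. Alongside non-targeting cells, I will give knockdown cells empty vector, wild-type WDR4, METTL1, or both, using promoters active together in progenitors. Each rescue gets compared with both the knockdown and the control. Recovery confined to the pair would support a specific, partner-dependent phenotype. I will also add METTL1 and the pair to normal cells to look for overexpression effects, and see whether depleting METTL1 slows migration too.

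Then I will hold METTL1 constant and adjust WDR4 in small steps to find the least that gives full recovery. I need a fixed imaging time, early enough that slow cells have not caught up. Swapping in inactive METTL1 will tell me whether rescue depends on catalysis, provided that added METTL1 proves necessary.

Only once the wild type works will I run the four variants, each with METTL1 and at comparable protein levels. A variant that fails under those conditions has evidence of impaired function. One that rescues is not cleared, because forced co-expression can prop up an unstable protein. I will therefore measure solubility and enzyme activity separately and give the clinic all three results, with a note that normal migration alone does not make a variant benign.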